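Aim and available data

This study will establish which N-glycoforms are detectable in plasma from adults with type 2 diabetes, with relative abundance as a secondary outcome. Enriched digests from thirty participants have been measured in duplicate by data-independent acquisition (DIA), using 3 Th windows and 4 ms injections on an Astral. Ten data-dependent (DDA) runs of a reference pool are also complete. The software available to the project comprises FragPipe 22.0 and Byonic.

Coverage will be determined by searching the DIA spectra directly in Byonic with MS1-derived precursors, allowing two per scan. Tolerances will be 10 ppm for precursor ions and 20 ppm for fragment ions. Matches must pass a 1% false discovery rate in both duplicates. Since this threshold concerns peptides, principal glycan assignments will undergo Y-ion and monoisotopic review.

The default glyco-N-DIA library will not define coverage. Its export is restricted to glycans with UniMod identifiers and may forfeit almost half of the identifications, a restriction unaffected by run number or glycan list size. We will omit DIA-Umpire and MSFragger's DDA mode for DIA files, anticipating roughly quarter depth and negligible depth, respectively.

Before quantification, library retention will be computed as exported over identified unique peptide-glycan pairs, both globally and by composition. Compositions with zero retention will be checked against the builder's UniMod table, which we will attempt to extend. As this remedy is unvalidated, acceptance requires a second audit and the appearance of restored glycans in the quantitative report. Otherwise, abundances will be declared partial.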